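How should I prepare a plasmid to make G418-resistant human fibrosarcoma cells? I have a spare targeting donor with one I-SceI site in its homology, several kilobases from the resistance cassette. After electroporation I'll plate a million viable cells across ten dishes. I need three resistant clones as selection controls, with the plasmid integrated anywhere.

Best answer: You might fear cutting into the marker, but the site is well clear of it.

The customary digest does send DNA into cells with its ends exposed, possibly to degradation. In fibrosarcoma cells, that can cost about two thirds of the colonies obtainable by cutting inside the cell, and practically all the targeted ones. It matters when you need large numbers or a particular locus.

You need three clones at any locus. Even the reduced yield, around 35 colonies per 100,000 viable cells, would give you about 350. So linearize 10 micrograms in the ordinary way, clean it up, electroporate and select. Pick three well-separated colonies and expand them in G418.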